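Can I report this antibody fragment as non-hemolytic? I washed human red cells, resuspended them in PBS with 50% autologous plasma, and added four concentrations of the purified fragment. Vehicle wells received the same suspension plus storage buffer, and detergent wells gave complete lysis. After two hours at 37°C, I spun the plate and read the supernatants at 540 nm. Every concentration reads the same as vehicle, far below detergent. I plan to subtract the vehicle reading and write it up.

**Best answer:** Yes, go ahead. A vehicle zero can mislead when washed cells sit in protein-free buffer. They can lyse there spontaneously, and a test protein may suppress that background enough to conceal damage of its own. Such assays need a matched inert protein as the zero.

Your wells all contain plasma, so the vehicle cells already have that protection. Calculate percent hemolysis as 100 × (A_fragment − A_vehicle) / (A_detergent − A_vehicle), where A is absorbance. Report no detectable hemolysis at these concentrations after two hours in 50% plasma.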